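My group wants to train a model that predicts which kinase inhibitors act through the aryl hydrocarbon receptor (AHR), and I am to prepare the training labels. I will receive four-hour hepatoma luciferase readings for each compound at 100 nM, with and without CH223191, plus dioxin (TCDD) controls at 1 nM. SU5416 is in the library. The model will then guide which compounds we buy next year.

Keep every unblocked inducer out of the negative class until it has been tested with and without functional AHR. That has to be my rule, because CH223191 can barely inhibit 100 nM SU5416 in this assay while inhibiting TCDD, and SU5416 is a true agonist. Mislabeling such compounds would teach the model to overlook them. I cannot say whether selectivity or saturation causes the escape. Results also differ between labs, so I need to check our own cells.

For unblocked inducers, I will request four-hour curves to plateau alongside TCDD, with and without 10 µM antagonist, plus antagonist-alone and viability wells. Escape of 1 nM TCDD means troubleshooting. Nontoxic blockade at a lower compound dose supports a positive label.

The remainder go into AHR-deficient reporter cells with and without restored receptor. For SU5416, I will specify 3 µM against vehicle for 18 hours; the others need their own active conditions. I will label responses that require restored AHR as positive and withhold unresolved compounds from training.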